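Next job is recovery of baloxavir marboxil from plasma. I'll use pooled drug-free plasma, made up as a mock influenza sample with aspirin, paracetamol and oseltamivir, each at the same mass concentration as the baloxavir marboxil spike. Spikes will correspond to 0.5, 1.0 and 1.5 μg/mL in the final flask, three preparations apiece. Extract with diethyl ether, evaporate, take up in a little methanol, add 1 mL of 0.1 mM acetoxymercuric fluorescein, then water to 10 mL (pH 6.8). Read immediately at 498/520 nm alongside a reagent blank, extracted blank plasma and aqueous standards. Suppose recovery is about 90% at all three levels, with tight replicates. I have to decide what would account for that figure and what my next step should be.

Following the molecule, I first land in plasma, where I bind protein and meet esterases. As a prodrug I could lose my marboxil group during a long, warm wait, but prompt extraction should leave little time for that. Being neutral and lipophilic, I then move mostly into ether, leaving protein thiols and chloride behind. Some of me stays in the aqueous layer or on the glass after drying. Finally, I meet excess reagent with my sulfur, the likely binding site for mercury, still intact.

Could my companions be counted as me? Aspirin, paracetamol and oseltamivir have no sulfur and absorb nothing appreciable at 498 or 520 nm. At micromolar levels, collisional quenching is negligible. They would need to supply a sizeable share of the signal to disguise poor extraction, which is unlikely, although their matched concentrations mean that constant recovery alone cannot exclude it.

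Back at the bench, I would read 90% as real recovery with a small proportional loss during extraction and transfer. Next I would compare plasma spiked before extraction with blank extract spiked afterwards. If the latter reads about 100%, the loss is in preparation, and I would proceed with validation using extracted plasma calibrators.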